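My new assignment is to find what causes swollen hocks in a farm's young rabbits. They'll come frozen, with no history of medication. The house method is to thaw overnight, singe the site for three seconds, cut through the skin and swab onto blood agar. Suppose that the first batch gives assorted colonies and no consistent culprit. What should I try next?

Before buying richer media, I should consider the route in. The sample passes through a dense covering that gets only an instant of decontamination. Deep layers of such coverings can stay alive and seed whatever lies beneath.

Flamed skin on thawed piglets often gives mixed joint cultures, probably for this reason. Rabbit fur might well do the same, burying a real pathogen among bystanders and making me think there's no single cause.

I'd next clean the site and apply 70% alcohol before the 2–4 seconds of flame, with the fur fully dry and the bottle and wipes removed. That appears to help piglet cultures without clearing them, so I'd also swab a normal-looking opposite hock first. Alternating old and new preparations between rabbits would test my suspicion: if the alcohol helps, its plates should be mixed less often.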